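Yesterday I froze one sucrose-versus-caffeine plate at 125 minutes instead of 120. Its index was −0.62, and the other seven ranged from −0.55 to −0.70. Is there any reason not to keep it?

No, keep it. Five extra minutes is about 4% of a two-hour assay, and starved flies usually do most of their feeding early, so the delay is very unlikely to have changed the color counts appreciably. An index of −0.62 also sits in the middle of your other seven plates.

Write the actual time in your notebook and analyze all eight together. There is no need to adjust the value or run a replacement. For future runs, set a tolerance in advance, such as 120 ± 10 minutes, so that keeping a plate never depends on its result.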